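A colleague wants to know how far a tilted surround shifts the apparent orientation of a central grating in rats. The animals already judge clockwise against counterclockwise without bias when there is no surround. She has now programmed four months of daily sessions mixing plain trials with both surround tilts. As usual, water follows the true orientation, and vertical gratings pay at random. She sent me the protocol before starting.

Her pooled curves would probably understate the illusion. Even with random rewards at vertical, each surround pushes errors on the other gratings to one side, so a rat earns more by learning to offset what it sees. A few dozen sessions can be enough.

I recommend rewarding relative to each rat's perceived vertical. With x as clockwise tilt, fit all surrounds c together:

Pr(clockwise) = λ + (1 − 2λ)Φ((x − P_c − D)/S_c).

Here Φ is the cumulative normal, λ the lapse rate, S_c noise, D a shared decision bias, and P_c the perceptual shift, fixed at zero on plain trials.

Give P_c Gaussian priors from earlier sessions or other rats, D a zero-centered Gaussian, and S_c gamma priors. Start daily at the prior means, and update after every trial once all conditions have appeared. Reward "clockwise" above the posterior mean of P_c and "counterclockwise" below it. Leave D out, so side preferences still cost water.

Evidence for this approach is thin, so she should first confirm that it recovers known shifts from simulated learners, then watch for shrinking estimates across sessions.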